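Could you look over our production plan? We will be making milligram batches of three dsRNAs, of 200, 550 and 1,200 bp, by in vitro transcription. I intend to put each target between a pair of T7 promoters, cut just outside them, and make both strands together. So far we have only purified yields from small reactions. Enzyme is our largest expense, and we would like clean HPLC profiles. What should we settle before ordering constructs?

Settle promoter direction first, since it will largely decide your enzyme bill. Facing promoters apart should multiply yield about three- to sevenfold. The likely explanation, still unproven, is that polymerases no longer meet head-on.

For each construct, place two promoters back to back, about 225 bp apart. Give each a downstream copy of the target, followed by three terminators oriented to stop it. Both copies must read the same way along the plasmid, so that the transcripts are complementary. Confirm that neither is lost during cloning.

Open the plasmid in its backbone and incubate 250 fmol per 20 µL at 37°C for two hours. Follow with DNase, RNase T1 and purification. Trimming the terminator tails is what lets this product show fewer apparent multimers than run-off RNA.

Multiply A260 by 46.5, the dilution factor and the millilitres recovered to obtain micrograms. On non-denaturing ion-pair reverse-phase HPLC, late peaks suggest multimers. Check the longest target for shorter duplexes too.

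Gains under your conditions are uncertain, so compare against your existing reactions and budget from full-length recovery.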